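A greasy tail anchors the protein Bcl-xL in membranes. Removing it eases purification and preserves folding, but can abolish inhibition of a calcium channel, possibly because the tail orients the protein. The related Bcl-2 still inhibits without its tail. Thus something outside the working site can be essential, and a relative's indifference to it proves little.

**Exercise**

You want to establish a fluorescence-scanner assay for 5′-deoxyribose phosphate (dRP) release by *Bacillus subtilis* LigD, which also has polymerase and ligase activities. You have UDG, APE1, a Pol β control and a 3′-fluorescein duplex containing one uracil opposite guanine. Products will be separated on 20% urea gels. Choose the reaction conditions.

**Solution**

It is tempting to supply only what cleavage requires, but a minimal system can lose whatever aligns its participants. UDG and APE1 leave one nucleotide missing beside the dRP. That nucleotide is the counterpart of the tail, and Pol β is the tolerant relative. In bare buffer, the control would succeed and sound LigD would appear dead.

The analogy cannot identify the requirement, which has to be known: this LigD releases dRP detectably only after the gap is filled. Metal-independent cleavage therefore doesn't justify omitting metal and nucleotide. Here it is the substrate that needs completing, so using full-length protein is not enough.

Add 0.6 mM MnCl₂ and 10 µM dCTP or CTP, avoid excess EDTA, and keep a no-nucleotide lane for comparison. Alternatively, build a fully paired nick with an extra, unpaired 5′-phosphorylated deoxyuridine, and treat it with UDG alone. Begin near 60 nM LigD for 30 minutes at 30°C, then titrate, because those conditions were established for radiolabelled DNA.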